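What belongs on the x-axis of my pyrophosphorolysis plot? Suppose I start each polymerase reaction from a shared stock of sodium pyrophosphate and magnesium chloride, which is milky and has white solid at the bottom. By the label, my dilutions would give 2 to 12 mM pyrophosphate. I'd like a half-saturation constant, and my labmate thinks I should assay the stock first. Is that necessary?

Yes, your labmate is right. Nominal concentrations above the roughly 5 mM solubility limit can be usable when pyrophosphate and magnesium first meet at the start and sampling ends before clouding. That works up to 12 mM with T7 DNA polymerase at 4 °C. Your stock, however, already contains solid, so its label does not tell you how much is dissolved, and quick sampling won't change that. Spin out the precipitate, assay pyrophosphate and magnesium in the clear supernatant, and start reactions from that. Plot the dissolved concentrations you actually deliver.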